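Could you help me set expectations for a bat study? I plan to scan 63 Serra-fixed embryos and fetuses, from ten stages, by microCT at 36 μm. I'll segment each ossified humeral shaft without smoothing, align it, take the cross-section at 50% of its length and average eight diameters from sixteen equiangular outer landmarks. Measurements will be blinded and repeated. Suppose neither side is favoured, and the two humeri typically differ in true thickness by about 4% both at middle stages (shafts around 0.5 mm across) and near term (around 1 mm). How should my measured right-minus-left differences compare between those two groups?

An unsmoothed segmentation places each bone edge on the voxel grid, so at 36 μm each landmark carries a rounding error with a standard deviation of roughly 10 μm. However, your shafts are about 14 and 28 voxels across, and their outlines meet the grid differently at each landmark, so averaging eight diameters can recover differences smaller than one voxel. Rounding contributes roughly 5 μm to each mean diameter, or 7 μm to a right-minus-left difference. Allowing for alignment and correlated errors, 10 μm is a reasonable rough figure. A threshold that thickens both humeri equally largely cancels.

Your signed differences should therefore centre on zero in both groups, with about twice the spread in micrometres near term. The true differences are about 20 μm at middle stages and 40 μm near term. Because independent errors add as variances, you would measure roughly 22 and 41 μm.

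Relative to shaft thickness, the groups should look similar, at roughly 4.5% and 4.1%. The slight excess at middle stages arises because the same error counts for more in a smaller bone, so it would not mean that symmetry improves with development. With 63 specimens divided among stages, it will probably be lost in sampling variation anyway. Your repeats will let you estimate and subtract the error variance, including the grid's contribution if some specimens are repositioned and rescanned.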